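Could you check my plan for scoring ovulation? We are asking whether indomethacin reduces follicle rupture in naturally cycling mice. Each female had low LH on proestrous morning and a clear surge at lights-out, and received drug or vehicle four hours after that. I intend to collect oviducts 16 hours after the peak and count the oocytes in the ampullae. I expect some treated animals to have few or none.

Puncture both ampullae in buffered saline and count as you intended, confirming that vehicle controls have cumulus-enclosed oocytes there. An empty ampulla calls for a search of the whole oviduct when a treatment could have brought ovulation forward, giving oocytes time to travel onward. Your mice surged on schedule before they received anything, so oocytes released overnight should still be ampullary at collection. Compare totals per mouse between groups, and report zeros as no ovulation detected by 16 hours after the peak.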